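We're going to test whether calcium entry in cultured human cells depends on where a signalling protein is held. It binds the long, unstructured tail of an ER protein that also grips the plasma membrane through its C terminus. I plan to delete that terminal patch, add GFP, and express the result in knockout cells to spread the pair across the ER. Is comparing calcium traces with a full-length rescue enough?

Look at the protein first. Removing such an anchor can leave a yeast tether mislocalized and apparently aggregated, though labs report differing outcomes. If yours behaves that way, altered traces could reflect lost working protein. Image it beside the full-length version with an ER marker, looking for an even network and nuclear rim. If it is clumped, dim or misplaced, start with another tag or cut point and image again, as these are unproven fixes. Record calcium once you have an intact, evenly distributed construct that recruits its partner.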